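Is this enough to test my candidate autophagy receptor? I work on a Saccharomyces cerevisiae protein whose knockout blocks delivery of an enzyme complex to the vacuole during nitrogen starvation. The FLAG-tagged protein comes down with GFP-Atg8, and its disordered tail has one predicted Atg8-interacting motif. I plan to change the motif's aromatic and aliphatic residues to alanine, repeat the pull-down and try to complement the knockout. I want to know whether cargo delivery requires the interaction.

Go ahead with the double-alanine mutant and your Atg8 pull-down.

This design can mislead in organisms with several ATG8 paralogs. In human cells, two alanines may disrupt LC3B binding while leaving other family members bound and able to support function. There you would also delete the core and its C-terminal flank, and compare both mutants across all six paralogs. You are working in S. cerevisiae, which has a single Atg8. Your one bait already covers the family, so no untested paralog can compensate.

Here is how I would run it.

1. Substitute alanine at positions 0 and +3. Express wild type and mutant from the native promoter in the knockout, and check that their abundance, localization and stability are comparable, allowing for any loss of delivery to the vacuole.

2. Pull down GFP-Atg8 under the starvation conditions used for your phenotype, with free GFP as the negative control. Probe input and bound fractions for FLAG and GFP. A known partner such as Atg19 will confirm that the bait works.

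3. Divide bound FLAG by its input and by captured bait, then compare mutant with wild type in independent cultures. You want a large, consistent drop.

4. Measure cargo delivery in knockouts carrying empty vector, wild type or mutant. Include an atg8 deletion strain to show what a complete block looks like. If you follow a GFP-tagged cargo, leave GFP-Atg8 out of these strains so that the signals cannot be confused.

If binding and delivery both fail, you have good evidence that delivery needs the interaction. If binding is gone and delivery is normal, this interaction is probably dispensable under your conditions. Should appreciable binding remain on your blot, look at neighboring residues or a second motif before interpreting the complementation. Nothing you describe calls for extra mutants now.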